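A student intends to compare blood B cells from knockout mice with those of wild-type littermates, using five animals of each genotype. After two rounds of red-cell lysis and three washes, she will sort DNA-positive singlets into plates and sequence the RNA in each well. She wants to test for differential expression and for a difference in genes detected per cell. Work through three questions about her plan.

**1. What should she measure beyond the usual quality metrics, and why?**

She should measure globin in every well. Despite her preparation, a large minority of acceptable wells may contain haemoglobin transcripts, which could bias both tests if they take a substantial share of reads. She calculates log(normalised counts per million + 1) for each of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt and uses the mean as a score. Because some positive wells contain very little, she also records raw globin counts and their fraction of total counts. Plotting all three by mouse, plate and genotype shows whether globin is confounded with the knockout.

**2. Which control belongs on her plates, and how is it read?**

She needs wells that receive no cell. If their globin counts resemble those of the other wells, that points to background contamination, calling for cleaner handling and background correction. Clean blanks do not rule out free RNA, which can travel in the sorted droplet. If substantial globin appears only in some cell-containing wells, excluding Ter119-positive events is the first thing to try at her next sort, although it is not a proven cure.

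**3. How should the measurements change her tests?**

Negligible globin, or globin in just a few wells, needs only ordinary quality control. Otherwise she keeps the positive wells that have a clear leukocyte identity and adequate non-globin depth. The broad leukocyte types still separate in their expected proportions with these wells included, and removing them could sacrifice much of her dataset.

She next draws a histogram of scores and cuts it into tiers at any valleys, leaving the score continuous if there are none. The tiers do not count red cells. As the gain from adjustment is unsettled, she runs each test with and without this covariate, then repeats it in globin-free B cells. She attributes a difference to genotype when the analyses agree, and withholds that claim when it depends on how globin was handled.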